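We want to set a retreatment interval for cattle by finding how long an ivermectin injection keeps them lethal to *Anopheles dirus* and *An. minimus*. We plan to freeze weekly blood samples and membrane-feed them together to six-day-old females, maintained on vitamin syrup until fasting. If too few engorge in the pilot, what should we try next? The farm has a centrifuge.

Both species feed poorly on frozen blood, and plasma will be tempting because they take it readily. But acceptance of a substitute says nothing about whether a dose works equally well in it.

For reasons still unknown, plasma is less deadly than whole blood to *An. dirus* at equal ivermectin levels, and deadlier to *An. minimus*. You could misjudge the interval differently for each. Lengthy vitamin feeding would also shorten the apparent effect on *An. dirus*.

Feed fresh blood each week if you can. Otherwise, freeze plasma at collection and add fresh, compatible red cells to a hematocrit of 0.35 before feeding, giving 0.65 times the plasma concentration. This mixture still needs validating against fresh blood in each species, at matched, partly lethal doses. Give 5% syrup with 5% sucrose for only the first 48 hours, then 10% sucrose, which appears to support survival with much less added drug tolerance.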